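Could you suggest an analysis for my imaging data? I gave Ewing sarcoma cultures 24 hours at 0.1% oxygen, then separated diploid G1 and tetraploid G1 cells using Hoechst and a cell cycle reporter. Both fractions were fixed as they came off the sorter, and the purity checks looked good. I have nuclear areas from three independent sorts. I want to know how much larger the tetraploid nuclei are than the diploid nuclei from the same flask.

Use the diploids from each flask as your denominator. They become a doubtful reference when expanded after severe hypoxia, because their descendants can develop enlarged nuclei over several passages. Yours were fixed at collection, so that cannot have happened.

For each sort, divide the median tetraploid area by the median diploid area, and plot both distributions with common bins. Report the three ratios and their spread, treating each sort as one replicate. For orientation, twice the nuclear volume at the same shape gives about 1.6 times the area.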